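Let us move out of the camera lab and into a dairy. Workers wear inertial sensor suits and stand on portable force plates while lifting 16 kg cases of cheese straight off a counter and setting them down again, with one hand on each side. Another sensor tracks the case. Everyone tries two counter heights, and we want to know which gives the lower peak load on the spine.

You might calculate hand forces from the case's mass. But what holds the cheese as the lift begins? Partly, the counter does. So in the first and final quarters, your spinal peaks tend to slide towards pickup or placement and run high, by anything up to about 25%. That error can differ between heights.

Look at the model's artificial vertical force on the pelvis. Take its maximum, because averages bury spikes, and require less than 5% of peak net external force. Labs have had mixed results, so confirm your ranking with force-measuring handles.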